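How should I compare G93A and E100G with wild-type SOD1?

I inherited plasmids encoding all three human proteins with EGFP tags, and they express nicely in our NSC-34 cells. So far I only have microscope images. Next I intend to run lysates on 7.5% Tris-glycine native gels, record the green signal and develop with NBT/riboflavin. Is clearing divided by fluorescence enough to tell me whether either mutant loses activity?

The ratio is fine, but reclone into tdTomato first. NSC-34 cells make mouse SOD1, which runs too near SOD1-EGFP on those gels to be measured separately. You won't see it in the green scan, yet it contributes clearing and could hide a mutant's defect. Save EGFP for imaging and denaturing westerns.

Express the three tdTomato fusions for about 48 hours, alongside untransfected cells and inactive G85R-tdTomato. Run cleared native lysates at 4°C, scan, stain the same gel and overlay the images. Both controls must be free of clearing wherever the fusions run. If they aren't, alter the gel percentage or run time. Do check this, as the tag recommendation rests on qualitative evidence from one cell line and gel system.

Pick a loading from a dilution series where both signals are linear. Then divide background-subtracted fusion clearing by its fluorescence, leaving out the mouse band, and normalize to wild type on the same gel. Measure the same species in every lane and report the dimer fraction separately, because dimers alone can miss most of a mutant. The result is activity per soluble fusion, which also depends on copper loading.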